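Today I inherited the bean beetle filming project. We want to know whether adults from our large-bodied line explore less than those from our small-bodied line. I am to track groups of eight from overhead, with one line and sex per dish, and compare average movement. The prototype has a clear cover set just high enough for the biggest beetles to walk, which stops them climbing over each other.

Being able to walk does not mean walking normally. That cover could hinder my large line more and invent a line difference. I would rather raise it and accept label swaps, using one mean per video and checking a few against corrected tracks. The 3 mm used for fruit flies cannot be assumed for beetles, so I will film replicate groups of each line at two heights. For each metric, with edge and centre separate, I will calculate (lower-cover mean − higher-cover mean) / the larger standard deviation. Large or unequal shifts will rule out the lower cover.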